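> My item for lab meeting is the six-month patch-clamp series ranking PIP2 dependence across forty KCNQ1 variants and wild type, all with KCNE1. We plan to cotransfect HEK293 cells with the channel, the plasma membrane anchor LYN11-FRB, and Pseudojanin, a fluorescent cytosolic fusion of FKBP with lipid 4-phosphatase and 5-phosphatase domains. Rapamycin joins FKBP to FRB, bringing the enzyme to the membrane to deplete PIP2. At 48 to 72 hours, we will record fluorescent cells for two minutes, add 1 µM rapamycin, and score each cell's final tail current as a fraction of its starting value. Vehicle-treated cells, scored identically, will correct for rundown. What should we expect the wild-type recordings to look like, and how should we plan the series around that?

The textbook expectation is a large, slowly activating current that holds steady for two minutes and then falls over tens of seconds to minutes after rapamycin. That assumes the enzyme does nothing until recruited.

Pseudojanin's phosphatase domains are always active, however, and rapamycin only concentrates them at the membrane. Over 48 to 72 hours, an overexpressed cytosolic enzyme can encounter both plasma membrane and Golgi lipids, and choosing clearly fluorescent cells favours those with the most enzyme. KCNQ1 is known to need PIP2 to open, so your starting current may already be suppressed, although results on this differ between labs.

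Consider what a small rapamycin response would then mean. A variant might bind PIP2 tightly and resist depletion. Alternatively, it might be so sensitive that most of its current vanished before recording, leaving largely endogenous current and leak. Both give a final fraction near one, so the ranking could be compressed or partly reversed. Vehicle cells cannot distinguish them, because they carry the same enzyme and are also normalised to their own baseline.

Ordinary rundown is covered by those controls, and effects of rapamycin through mTOR are unlikely to dominate within minutes. KCNE1 is known to raise the channel's apparent PIP2 affinity considerably, which may protect wild type, but that offers little reassurance for weakened variants.

I therefore expect wild type to start smaller than it would without active enzyme, with a further, possibly modest, decline after rapamycin. I am unsure how large that baseline loss will be, but it is a serious enough risk to settle before committing six months.

Spend the first two weeks comparing active Pseudojanin with a version in which both phosphatases are dead, using wild type and one variant expected to bind PIP2 weakly. At matched fluorescence, compare absolute tail current density and activation voltage before any rapamycin. If the baselines agree, run the series as planned. If active enzyme suppresses them, switch to a voltage-sensing phosphatase such as Dr-VSP, which is largely silent at negative potentials, before ranking the forty variants.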